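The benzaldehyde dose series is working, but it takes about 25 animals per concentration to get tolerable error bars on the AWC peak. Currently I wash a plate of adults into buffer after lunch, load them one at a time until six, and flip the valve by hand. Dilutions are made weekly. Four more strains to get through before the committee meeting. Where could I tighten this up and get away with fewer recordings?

Your biggest gain is probably fixing time off food. The first worm is freshly fed and may barely respond, while the last has spent about five hours starving in buffer, which can add spontaneous AWC activity. Feeding effects vary between labs, so plot your existing peaks against loading time, then dilution age, within each concentration to see which matters most.

1. Keep staged day 1 adults on food and move each to a food-free plate a fixed time before recording. Try 15, 30 and 60 minutes, counting time in the chip, and use the shortest that gives reliable responses.
2. Make dilutions daily in capped glass, because benzaldehyde oxidizes and evaporates. Replace the stock if it has crystals.
3. Give each worm the whole series, low to high, with 10 to 20 second pulses and one to two minutes of recovery. This could save the most loading. Repeat an early effective dose at the end, and if that response shrinks, lengthen the gaps or use fewer doses. If it grows, try longer off food.
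4. Trigger the valve from the acquisition software or an Arduino, since exposure length affects the removal peak. Failing that, use a timer and log the switch frame.

Pilot this on eight wild types and use their spread to set your sample size, counting animals rather than pulses. Cutting the standard deviation by a third gives the same error bars with about 11 worms. Then interleave the four strains with wild type each day, since your old controls won't be comparable.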